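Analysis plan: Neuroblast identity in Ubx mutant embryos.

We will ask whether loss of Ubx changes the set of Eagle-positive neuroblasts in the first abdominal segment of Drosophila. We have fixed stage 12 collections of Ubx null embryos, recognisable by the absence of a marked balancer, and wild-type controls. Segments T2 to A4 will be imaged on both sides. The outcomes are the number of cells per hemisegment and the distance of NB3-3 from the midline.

Both outcomes depend on using the correct thoracic baseline. Wild-type thoracic hemisegments contain five Eagle-positive neuroblasts, although the classical list gives the abdominal four. The fifth, known provisionally as NB3-4, expresses Msh and lies at row three, column three, with NB3-3 lateral to it. It also appears in A1 without Ubx. Assigning four names by location would conceal both the added cell and the shift of NB3-3.

Scoring will proceed as follows, blind to genotype.

1. Label Eagle, Msh and Engrailed, adding Deadpan to exclude progeny if genotyping leaves room. Never sacrifice Msh, since Eagle, Engrailed and Runt cannot resolve the adjacent pair.
2. Accept stage 12 specimens only after delamination has ended. Cell death lowers thoracic totals from about stage 13.
3. Mark the posterior Engrailed-positive pair, NB6-4 and NB7-3. Totals will include NB6-4 even where it is a glioblast.
4. Examine every other Eagle-positive neuroblast, allowing for either two or three. Designate the Msh-negative cell NB3-3 and measure its distance from the midline.
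5. Designate an Msh-positive cell on its immediate medial side NB3-4, and the anterolateral Msh-positive cell NB2-4.
6. Verify the assignments in sibling embryos, where NB3-3 should show Ems and lack Eyeless, and NB3-4 should show Eyeless.
7. Reinspect thoracic counts of four for overlooked or merged nuclei, and read the markers of any fifth cell before calling it an artefact.

Controls should have five cells per hemisegment in T2 and T3 and four in A1 to A4. Mutants should have five in A1. Their A3 and A4 segments will provide an internal negative control for the medial Msh-positive cell.

These expectations rest on limited evidence, so hand-scored wild-type thoraxes will establish how often all five are detectable, and mutant A1 will be judged against that rate. Marker profiles will accompany all names, since usage of NB3-4 varies.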